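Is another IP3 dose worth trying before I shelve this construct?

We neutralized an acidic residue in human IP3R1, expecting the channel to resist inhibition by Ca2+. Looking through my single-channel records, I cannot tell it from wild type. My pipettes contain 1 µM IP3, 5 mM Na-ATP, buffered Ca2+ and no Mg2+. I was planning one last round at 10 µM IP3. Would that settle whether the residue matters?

Best answer: Drop your ATP to 100 µM and compare the genotypes again, keeping IP3 at 1 µM. Free ATP acts with an EC50 of roughly 150 µM, so your present solution saturates the receptor. That can wholly mask faulty inhibition, and extra IP3 will not unmask it. Rebuffer and measure free Ca2+, then sample through 30, 100 and 300 µM, because shutdown will need more Ca2+. Retain 5 mM ATP alongside. This behavior is documented for just one site, and the paired conditions will show whether yours shares it.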